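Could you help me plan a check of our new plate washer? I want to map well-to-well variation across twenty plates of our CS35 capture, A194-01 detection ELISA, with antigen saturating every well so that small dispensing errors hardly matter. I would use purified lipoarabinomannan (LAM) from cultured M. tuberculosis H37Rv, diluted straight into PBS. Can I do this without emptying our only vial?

Diluting straight from the vial wastes antigen, because saturation takes roughly 8 to 10 times more native LAM than deacylated LAM. Exposure of ester-masked epitopes is the favoured reason, with dispersal of aggregates the runner-up.

Treat an aliquot with 0.25 N NaOH, starting with two hours at 37 °C, then neutralize and desalt. Titrate it beside mock-treated LAM at equal recovered carbohydrate. Use your sandwich for this, since treated LAM gives much less CS35 signal when coated directly. Then load all twenty plates with treated LAM, comfortably on its plateau.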